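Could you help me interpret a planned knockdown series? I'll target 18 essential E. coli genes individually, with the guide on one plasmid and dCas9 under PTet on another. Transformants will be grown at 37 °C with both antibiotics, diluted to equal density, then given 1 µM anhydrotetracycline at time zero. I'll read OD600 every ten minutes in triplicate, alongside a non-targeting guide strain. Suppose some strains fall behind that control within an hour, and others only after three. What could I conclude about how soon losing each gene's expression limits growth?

Your timing depends on each gene being fully expressed until you add inducer, and I doubt that will hold. PTet on a multicopy plasmid leaks, the guide is presumably constitutive, and dCas9 is stable and stays bound to its target for a long time. With only a few copies of that target per cell, even tens of complexes could repress it appreciably. Your strains will have spent dozens of generations in that state since transformation, so some will probably start partly depleted, while the sickest may be overtaken by mutants that have lost repression. The first would look falsely early and the second falsely late. Matching densities corrects neither, and the non-targeting strain cannot reveal the problem because its leaked dCas9 has no essential target.

Even with tight control, blocking transcription leaves the existing protein in place. At a doubling time of roughly 30 minutes, a stable protein falls about fourfold in one hour and up to sixtyfold in three. The lag therefore reflects spare capacity and turnover, which is part of what you want to know. However, a weak guide also lengthens it, and silencing downstream genes in an operon can shorten it. These effects could easily span your two-hour difference.

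As planned, you could conclude that some strains become growth-limited sooner than others, but you couldn't rank the genes by how soon loss of expression matters. An early defect may well have begun before time zero. I would first compare uninduced growth and target mRNA with the non-targeting strain, since normal growth alone can hide a depleted reserve. Expect to need lower background dCas9, through a degradation tag, weaker translation or a tightly controlled chromosomal copy. Then use fresh transformants, run each with and without inducer, and confirm prompt, comparable knockdown with two guides per gene. Lags expressed in generations would then be interpretable for each gene or operon.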